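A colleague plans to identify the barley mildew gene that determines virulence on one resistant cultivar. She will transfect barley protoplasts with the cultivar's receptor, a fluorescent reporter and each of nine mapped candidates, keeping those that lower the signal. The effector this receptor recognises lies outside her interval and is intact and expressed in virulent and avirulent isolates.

Pairing candidates with the receptor detects recognition, but it would discard a gene that blocks the response. In wheat mildew, virulence on Pm4 maps to just such a suppressor, and her conserved effector suggests, without proving, something similar. She should first confirm that receptor plus effector kills barley protoplasts. She should then add each candidate's virulent and avirulent alleles separately, balancing DNA with GUS plasmid, and look for reduced death with only the virulent allele. I recommend running these wells alongside her pairwise ones from the start.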